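Fly embryos injected with certain Wnt signalling genes die as larvae or pupae, although the activator needed to switch those genes on is absent. The promoter probably leaks, and a little of so potent a signal can derail development.

Parasite biologists timing protein transport end radioactive labelling by diluting cells into unlabelled medium. In some trypanosome lines, labelling carries on, possibly from an internal reserve, and transport looks too slow. In both fields, a process entered in the plan as stopped is still running.

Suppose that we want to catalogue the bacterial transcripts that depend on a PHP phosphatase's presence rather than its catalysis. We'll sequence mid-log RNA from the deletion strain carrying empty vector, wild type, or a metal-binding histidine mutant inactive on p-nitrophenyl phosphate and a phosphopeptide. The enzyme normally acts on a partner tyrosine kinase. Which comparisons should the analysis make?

Every useful comparison treats the mutant as stopped, like the silent gene or the diluted label, so anything its remaining activity accomplishes would be misfiled as noncatalytic. Such a mutant can indeed fail on both artificial substrates yet dephosphorylate its kinase about as well as wild type in an endpoint assay. This is known for just one enzyme, and the reason is unsettled.

Before sequencing, make an alanine substitution at the motif III catalytic arginine too. Incubate each mutant with phosphorylated kinase for two hours, beside wild-type and no-enzyme controls, and blot for phosphotyrosine and total kinase. Use only a mutant that leaves their ratio at the no-enzyme level. Then compare it with empty vector and wild type. Transcripts that it restores while the cellular kinase stays hyperphosphorylated are the candidates for noncatalytic control.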